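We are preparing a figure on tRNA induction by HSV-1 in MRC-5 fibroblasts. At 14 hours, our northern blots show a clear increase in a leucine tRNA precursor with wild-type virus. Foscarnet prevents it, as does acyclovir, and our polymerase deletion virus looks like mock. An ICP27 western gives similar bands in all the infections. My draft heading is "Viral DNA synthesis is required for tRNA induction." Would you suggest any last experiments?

Hold that heading until you have tried an ICP4 mutant. Your three blocks all leave few templates and therefore less viral RNA, so they could agree without replication itself being needed. An ICP27 band cannot establish equal overall expression. ICP4-deficient virus also fails to replicate, but it overproduces immediate-early transcripts and can still induce tRNA.

1. Repeat your conditions with that mutant. Include a virus lacking all immediate-early expression to ask whether entry suffices.

2. Measure genome amplification, viral gene classes, and tRNA throughout. Score precursors separately, because stable mature tRNA moves much less.

3. Sequence every condition, including the drug treatments. Spike equal masses of total RNA before removing rRNA, and check that rRNA was steady. Divide viral reads by spike-in reads and multiply by one million. Unequal host shutoff would distort scaling by library size.

If the ICP4 mutant induces, confirm it by genome qPCR and a second tRNA assay, then write that replication is not strictly required. Offer RNA amount only as a possible explanation, since its support is correlational. If nothing nonreplicating induces, your heading remains uncertain unless one of those infections matches an inducing infection in viral RNA.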